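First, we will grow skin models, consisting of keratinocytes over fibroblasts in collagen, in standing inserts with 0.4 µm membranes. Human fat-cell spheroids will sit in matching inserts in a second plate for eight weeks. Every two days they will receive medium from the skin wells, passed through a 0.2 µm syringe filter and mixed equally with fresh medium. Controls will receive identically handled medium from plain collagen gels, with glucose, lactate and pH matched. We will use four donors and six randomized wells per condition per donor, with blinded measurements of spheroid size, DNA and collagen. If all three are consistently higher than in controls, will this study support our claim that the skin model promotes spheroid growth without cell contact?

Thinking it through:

Larger spheroids containing more DNA and collagen would mean more tissue, provided the three readings reflect material made there. Could they rise without growth? Size alone could reflect swelling or looser packing, and collagen alone could reflect matrix deposition. But neither adds DNA, so all three rising together points to more cells along with more matrix. Collagen shed from the gel is also present in the control medium, and I would not expect traces of dissolved skin DNA or collagen to enlarge a spheroid measurably.

Could the extra cells be skin cells? That would matter greatly, since a few stray fibroblasts multiplying for eight weeks could raise every measurement. Cells can sometimes escape a standing insert and colonize the well beneath, though results on this differ between labs, so I would hesitate to rely on the membrane alone. Here, though, the spheroids occupy a separate plate, and every transfer passes through a 0.2 µm filter. Cells are many micrometers across, so that route is closed. Proteins and small vesicles can pass, and both count as communication without cell contact.

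Might the difference simply come from spent medium? Living skin consumes nutrients and releases acid, whereas plain gels do not. However, glucose, lactate and pH are matched, and half of each feed is fresh. Remaining nutrient depletion would tend to restrain growth, making it an unlikely explanation for an increase.

Is the replication enough? The six wells improve each donor's estimate, while the four donors supply the biological replication. That is modest, but the result being considered is a consistent increase across donors, with randomization and blinding guarding against position effects and measurement bias. The claim also requires no particular molecule or mechanism to be identified.

Yes, I am confident that this outcome would support the claim that the skin model promotes spheroid growth without cell contact under these culture conditions. The study should go ahead as planned.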